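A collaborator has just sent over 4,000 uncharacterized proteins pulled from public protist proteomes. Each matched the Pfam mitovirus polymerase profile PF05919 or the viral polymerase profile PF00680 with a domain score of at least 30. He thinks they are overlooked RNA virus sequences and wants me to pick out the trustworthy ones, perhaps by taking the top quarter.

His top quarter could still contain reverse transcriptases, because relatives of those enzymes have been among the sequences used to train both models. What I need to know is which family each protein fits better. My plan is to sort the original alignment members by phylogeny, anchoring the RNA polymerase and reverse transcriptase clusters with well-annotated proteins, and turn each cluster into a new profile. Then I will search all 4,000 again and subtract the reverse transcriptase bit score from the RNA polymerase score. Only clearly positive differences earn further checks for viral origin.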